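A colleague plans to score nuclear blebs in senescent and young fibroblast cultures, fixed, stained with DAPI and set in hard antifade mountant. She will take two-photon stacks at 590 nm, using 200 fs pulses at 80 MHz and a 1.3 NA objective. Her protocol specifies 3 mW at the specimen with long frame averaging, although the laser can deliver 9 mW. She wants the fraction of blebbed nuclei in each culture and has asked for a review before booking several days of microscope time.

In this preparation, between 2.5 and 10.5 mW, DAPI bleaching outpaces power but does not outpace its square. Going from 3 to 9 mW therefore speeds fading 3–9 times, well short of the 27 expected from the cubic behaviour of some other dyes. She should allow for ninefold.

Her long averaging may be unnecessary. Bleb outlines need enough photons, and 9 mW delivers them sooner, so the useful comparison is fading for the same photon count.

On a spare coverslip, she should pick six fresh fields and briefly image each at 3 mW to record every nucleus's brightness. She should then scan three at 3 mW and three at 9 mW until they measurably fade, with constant gain and no clipped pixels. For each nucleus, she plots the fraction of signal left against accumulated background-subtracted counts divided by that initial brightness.

My recommendation is to book the shorter run at 9 mW if its curve is no lower and the nuclear outlines stay intact. Otherwise, her 3 mW protocol stands.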